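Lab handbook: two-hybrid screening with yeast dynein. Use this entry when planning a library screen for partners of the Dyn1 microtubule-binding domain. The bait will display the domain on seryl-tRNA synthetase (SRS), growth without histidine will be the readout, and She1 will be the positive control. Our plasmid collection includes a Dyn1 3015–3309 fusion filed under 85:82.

1. Pass over the stock fusion. Four extra residues give it the weak 89:82 stalk register, and two-hybrid misses its interaction with She1.
2. Graft Dyn1 3097–3220 directly between 23 outgoing and 29 returning SRS helix residues, keeping the globular body. This binds microtubules about ninefold more tighter and detects She1, though other partners may not benefit.
3. For purified-protein follow-ups needing the stalk, use 3019–3309 cross-linked through K3077C/A3250C. Omit reductants, which break the link.
4. Screen with the graft on 5 mM 3-aminotriazole to limit its self-activation.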